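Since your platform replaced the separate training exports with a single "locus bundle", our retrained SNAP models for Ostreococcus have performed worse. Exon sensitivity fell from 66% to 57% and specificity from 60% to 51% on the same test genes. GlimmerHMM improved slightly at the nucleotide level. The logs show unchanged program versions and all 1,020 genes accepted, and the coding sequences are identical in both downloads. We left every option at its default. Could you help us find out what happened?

The bundle most likely lengthened the flanking DNA, from which SNAP learns its intergenic model, though I can't confirm that without the files. Longer flanks can hurt SNAP while slightly helping GlimmerHMM's nucleotide scores, so one export may not suit both. Compare the downloads for these problems:

1. Longer flanks may skew that model or include unlabelled neighbouring genes, since Ostreococcus intergenic gaps are only around 200 bp. Give SNAP its own export with the old length, or start at 250 bp, and trim at the neighbours using the full annotation.

2. Flanks may be nearly absent, leaving too little background sequence. Re-extract the loci from the genome.

3. Exon coordinates or strands may have been converted incorrectly. Run fathom -validate and regenerate the ZFF if needed.

To confirm, retrain on the bundle's genes with the old boundaries and see whether sensitivity returns to 66%. If so, tune each program's flank separately, trying 250, 500 and 1,000 bp and scoring genes outside your training and test sets. Meanwhile, keep your old SNAP model, and send support one locus in both formats.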